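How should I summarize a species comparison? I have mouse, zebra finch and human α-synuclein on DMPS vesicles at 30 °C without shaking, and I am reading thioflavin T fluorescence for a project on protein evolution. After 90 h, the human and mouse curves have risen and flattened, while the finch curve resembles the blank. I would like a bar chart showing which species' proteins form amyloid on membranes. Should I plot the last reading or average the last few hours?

Neither would answer your question yet. On DMPS, slow variants of the human protein can look inactive or finished for 200–300 h and later outshine wild type fiftyfold or more. That evidence comes from a single laboratory and may not carry over to birds, so test your proteins in a long pilot.

Set up a fresh nonbinding plate with 0.01% sodium azide and a foil seal. Book 600 h, read every 20 minutes, and do not stop before 400 h. Choose a fixed gain that puts the human plateau under 1% of full scale, or a late climb could be clipped. Let the last transition of your slowest protein determine the length of future runs.

Structure can change beneath a flat trace, so collect circular dichroism spectra at the start and add extra wells for spectra and electron micrographs at 200, 400 and 600 h. Believe a late climb once it recurs with new protein and comes with more β-sheet and fibrils.

Then plot whole curves on a log axis. If finch stays flat, write "not detected by 600 h."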